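How much should a blank result persuade you? Clusters of the enzyme CaMKII are detected by spinning them into a pellet. At the force that suffices for its alpha form, the beta form seems not to cluster. A much harder spin brings down beta's clusters, which are probably just smaller or less dense.

Embryonic neurons can mislead us too. On stripes of a guidance protein that repel their neighbours, some appear quite indifferent, yet they accumulate on stripes coated with fivefold more. Each time, a setting borrowed from the stronger responder turns "less" into "none". That brings me to your proposal.

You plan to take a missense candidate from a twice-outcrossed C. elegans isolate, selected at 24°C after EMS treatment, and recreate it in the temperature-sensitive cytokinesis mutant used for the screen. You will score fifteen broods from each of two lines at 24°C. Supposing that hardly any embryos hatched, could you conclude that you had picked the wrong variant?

Your isolate stands where alpha and the repelled neurons stood, since it is the one for which the setting is known to work. The edited embryos might divide better than the parent's and still not well enough to hatch. You could abandon the right variant.

A true suppressor can look almost inert by itself at the screening temperature, probably because the isolate has helpers that even outcrossing can leave in place. Unlike force or dose, your setting needs only a nudge, and downward. Find where the parent begins to survive, starting with 24, 23.5 and 23°C, then test parent, isolate and edits side by side. Revert the candidate in the isolate too. Lost rescue would show that it is necessary there, and rescue by the edit only on cooler plates would establish a partial suppressor.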